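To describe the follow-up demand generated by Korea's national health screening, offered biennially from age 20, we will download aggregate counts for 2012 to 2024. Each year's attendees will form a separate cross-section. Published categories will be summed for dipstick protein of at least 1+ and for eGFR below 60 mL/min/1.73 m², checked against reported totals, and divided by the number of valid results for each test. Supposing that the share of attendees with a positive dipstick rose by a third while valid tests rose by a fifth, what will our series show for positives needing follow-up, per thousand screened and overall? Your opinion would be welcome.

On a direct reading, dipstick positives per thousand validly tested rise by a third, and their total rises by 60%, since 4/3 × 6/5 = 1.6. The eGFR series needs its own calculation.

Attendees probably grew older between 2012 and 2024, which could raise positivity without any change at a given age. That would matter if you were claiming that age-specific kidney health had worsened. Your aim, however, is to describe demand, and a positive result needs follow-up whatever the attendee's age. Standardising for age would remove part of the workload you want to count.

The crude figures therefore hold, with about 33% more positives per thousand and 60% more overall.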